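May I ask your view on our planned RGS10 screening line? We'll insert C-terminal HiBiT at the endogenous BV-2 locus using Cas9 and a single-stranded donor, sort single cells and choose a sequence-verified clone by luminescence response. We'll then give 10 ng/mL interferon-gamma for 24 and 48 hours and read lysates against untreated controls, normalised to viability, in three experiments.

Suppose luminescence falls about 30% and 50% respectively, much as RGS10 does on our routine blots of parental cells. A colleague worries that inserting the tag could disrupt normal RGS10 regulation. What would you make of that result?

A tag could disturb regulation in several ways. HiBiT adds only eleven residues, but it changes the protein's C-terminus, and editing near the stop codon could affect the transcript. Cas9 exposure and single-cell sorting could also yield a clone with unusual interferon sensitivity. The promoter remains in place, however, and any disruption large enough to matter should change the size or timing of the response. Falls of about 30% and 50% that match parental blots argue directly against that. Choosing the clone by its response makes the agreement somewhat less independent, but reproducing the parental time course in subsequent experiments still shows that this clone has the behaviour required.

The assay reagents deserve a separate look. Interferon-gamma can slow BV-2 growth and alter metabolism, so a viability signal may not track cell number exactly, and a viability reagent left in the well could absorb some light. The lysis detergent, LgBiT and substrate are the same in treated and control wells, so their effects should largely cancel. For the decline to be artificial, the remaining errors would have to approach twofold at 48 hours and happen to mimic the blots at both times. That is unlikely, because blotting shares none of the luminescence chemistry or viability normalisation.

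The result would show that the clone reports interferon-gamma suppression of RGS10 faithfully enough for screening, and the colleague's concern would not be borne out for this response. It would not establish that the tag preserves every aspect of RGS10 function, localisation or turnover, but the screen does not require that. The line can reasonably proceed to plate optimisation, with the 48-hour treatment offering the larger window and eventual hits confirmed on untagged RGS10 in parental cells.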